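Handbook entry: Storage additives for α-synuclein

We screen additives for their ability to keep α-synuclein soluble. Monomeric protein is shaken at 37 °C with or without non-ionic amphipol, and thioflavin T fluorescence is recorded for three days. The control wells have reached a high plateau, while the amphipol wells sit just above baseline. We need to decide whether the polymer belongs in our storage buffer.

Fluorescence arises when dye binds fibrils, so a weak signal can mean few fibrils or poor dye access. Aβ42 monomer can form abundant, barely fluorescent fibrils in amphipol, possibly because polymer coats them. The evidence is limited to that peptide, so check α-synuclein directly.

1. Record the order of addition. Polymer added to monomer may hide fibril growth, whereas Aβ42 oligomers trapped from detergent can stay fibril-free with similarly low readings.
2. Sample both conditions now, because the control has formed fibrils. Dilute to about 15 μM, adsorb for one minute on glow-discharged carbon grids, and stain with 0.75% uranyl formate.
3. Compare several fields by electron microscopy. This is the deciding step, because abundant fibrils mean the dye is under-reporting.
4. Image polymer alone, because its particles resemble oligomers.
5. If fibrils are absent, use size exclusion chromatography and NMR, since images cannot identify the soluble species.
6. For a number independent of dye, pellet the aggregates and calculate 1 − (supernatant concentration / total concentration).

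Until an independent method agrees, record only "reduced fluorescence."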